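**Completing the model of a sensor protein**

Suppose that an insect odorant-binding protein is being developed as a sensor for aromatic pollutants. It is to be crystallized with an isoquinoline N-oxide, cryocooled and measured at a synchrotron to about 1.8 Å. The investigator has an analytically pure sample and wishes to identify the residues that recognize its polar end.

The position of the oxygen should be treated as something to measure. A related ligand, a quinoline N-oxide, appears in a bacterial IMP dehydrogenase with its oxygen transferred to carbon, so other heteroaromatic N-oxides merit inspection. Neither sample purity nor good restrained geometry establishes which isomer is bound.

The essential evidence is a difference map calculated before the site contains ligand or water. For a ligand already fitted, a simulated-annealing omit map serves instead. Once the ring has been oriented and flipped poses excluded, oxygen density next to nitrogen supports the original compound. A peak 1.2–1.4 Å from a neighboring carbon indicates rearrangement.

A suspected rearrangement is tested by refining each isomer under identical conditions with its own restraints, approximately 1.30 Å for N–O and 1.24 Å for C=O. Local difference peaks, oxygen B-factors and hydrogen bonding provide the discrimination that R-free lacks. An indecisive map warrants retaining the supplied compound with a statement of uncertainty. In every other case, deposit the species shown by the density and report it alongside the compound added.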